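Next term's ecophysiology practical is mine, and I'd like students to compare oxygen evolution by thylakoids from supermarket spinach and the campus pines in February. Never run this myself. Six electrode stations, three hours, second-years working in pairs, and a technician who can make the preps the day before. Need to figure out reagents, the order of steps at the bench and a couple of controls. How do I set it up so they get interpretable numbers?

Plan on nitrogen at each station, because winter pine thylakoids consume oxygen in the light despite added acceptors, which can hide evolution in aerated buffer.

Have the technician prepare both species, and rehearse with and without nitrogen, because February pine may give almost nothing. Grind cold in 50 mM HEPES pH 7.6, 0.4 M sorbitol, 10 mM NaCl and 5 mM MgCl2, plus 10% PEG 4000 against phenolics. Filter, spin at 4,000 g for ten minutes, wash without PEG, and snap-freeze aliquots at 1 mg chlorophyll/mL for storage at −80 °C.

Students calibrate with air-saturated water and dithionite, rinse thoroughly, then add buffer, 0.3 mM DCBQ and 1 mM ferricyanide. For both species, they bubble nitrogen to zero oxygen, add 20 µg chlorophyll/mL in darkness, bubble back to zero and seal. They record brief dark drift and one minute of saturating light, in duplicate, reporting the early slope as drift-corrected net µmol O2/mg chlorophyll/h.

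For controls, run pine unpurged to reveal uptake, mix spinach with pine to reveal inhibitors, and run 10 µM DCMU last because it clings to chambers. Keep rehearsal traces as a backup.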